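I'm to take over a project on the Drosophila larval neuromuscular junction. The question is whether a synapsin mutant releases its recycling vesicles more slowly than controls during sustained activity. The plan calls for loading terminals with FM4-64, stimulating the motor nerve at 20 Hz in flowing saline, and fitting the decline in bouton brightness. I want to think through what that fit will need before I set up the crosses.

A destaining curve comes from two events in sequence. A labeled vesicle fuses, and then its dye leaves the membrane and is carried off. My camera registers a loss only after the second event. If that is slow, a fit in plain saline will understate release and could blur a difference between genotypes.

In cultured mouse hippocampal neurons at 20 Hz and room temperature, the dye scavenger Captisol makes FM4-64 destain faster, probably because the dye otherwise stays on fused membrane or gets taken back in. The support is a qualitative reading of curves, and not every lab sees the same thing. Whether fly terminals need a scavenger is an open question, so I'll find out on my rig.

First, I'll load separate control larvae with FM4-64 or with FM2-10, which comes off membranes much more easily. I'll start from the concentrations used for cultured neurons, 15 μM and 100 μM respectively, and give FM2-10 its own filter set.

Second, I'll assign half of each group to 1 mM Captisol, flowing through the wash and right to the end of stimulation. The rest get saline alone.

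Third, I'll interleave these four groups, using the frequency, temperature and flow intended for the mutants.

Fourth, I'll subtract background and compare fractional dye loss per second. I need FM2-10 to be no faster than FM4-64 in Captisol. I also need to see whether Captisol moves FM2-10, because matching dyes alone wouldn't expose an effect on release.

A persistent FM2-10 lead in Captisol means I must improve clearance before interpreting any fit. Faster loss of both dyes means I need an independent release measurement, such as synaptopHluorin. Four matching rates mean I can rely on perfusion. If only FM4-64 speeds up, and it reaches the FM2-10 rate, I'll record both genotypes in Captisol every time.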